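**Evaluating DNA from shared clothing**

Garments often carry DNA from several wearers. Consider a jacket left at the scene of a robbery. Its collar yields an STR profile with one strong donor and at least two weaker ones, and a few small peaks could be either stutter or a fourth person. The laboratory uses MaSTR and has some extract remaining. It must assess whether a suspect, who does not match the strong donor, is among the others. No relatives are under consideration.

The most important decision is which output to report. For N unrelated unknown contributors, use:

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l)

Here LR(i,l) is the likelihood ratio with the suspect in position i at locus l. He may occupy any position, but must keep it throughout the profile. This addresses whether he contributed at all, although it has been labelled "sub-sub-source".

The Simple LR, labelled "sub-source", multiplies locus results without tracking position. It differs little for a clear major donor, but can be several orders of magnitude higher for minor or equal donors. With one contributor too many, expect it to exceed 1 for non-contributors, probably because the spare component offers extra chances to fit at every locus. Their Overall LRs generally remain below or near 1.

1. Verify both definitions in the installed version, and write "Overall LR" into the report template.
2. Run mixtures of known composition at the true count, one below and one above. Record both statistics for donors and non-contributors.
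3. Test many simulated non-contributors under each model. At most about 1/x should reach an LR of x. Investigate values consistently above 1.
4. Analyse the collar as three and as four people, and disclose any changed conclusion. Undercounting often falsely excludes minor or equal donors. Overcounting usually moves a true minor's Overall LR by up to about a hundredfold either way, and occasionally lowers it much further. A steady result for the major does not confirm the count.
5. Repeat the runs, expecting agreement within roughly tenfold. If the DNA is at trace level, reamplify the extract, since dropout can shift an LR by many orders of magnitude.

The evidence on overcounting is narrow, comes from version 1.11 and excludes relatives, so steps 2 and 3 are needed to measure the inflation locally. Other programs may already average their sub-source LRs properly.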